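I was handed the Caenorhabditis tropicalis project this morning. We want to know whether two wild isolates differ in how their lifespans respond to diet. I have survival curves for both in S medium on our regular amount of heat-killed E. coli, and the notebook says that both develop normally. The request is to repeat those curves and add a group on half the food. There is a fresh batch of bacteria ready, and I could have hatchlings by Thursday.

Before I dilute anything, I need to know that these animals will grow up. The notebook only tells me that the regular amount is enough. C. elegans larvae can arrest as dauers when heated food is halved, probably because heating destroys a nutrient. My instincts come from live food, which can stretch around thirtyfold. The evidence for that gap is slim and may not transfer to this species, but I could lose the whole comparison.

Adult diet should answer our question, so I will rear both isolates on the regular amount and cut it only after they mature.

First, I will record and fix the heating temperature, heating time, storage conditions and worms per milliliter, since any of them could move the threshold. I will check that the fresh batch produces adults at full strength. Then I will wash the young adults and divide each isolate between full and half rations.

If the group wants lifelong restriction, a pilot comes first. I will put L1 larvae of each isolate on 200, 100, 75, 50 and 25 percent of the regular amount, with parallel live-food cultures to reveal what heating contributes. Every day for a week, I will divide the number of adults by the total number of worms. I will watch for dark, slender larvae that are not pumping and put a sample in 1 percent SDS, where dauers should survive.

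A ration passes only if nearly everyone in both isolates matures. Otherwise I would be comparing selected escapers. If half fails, I can make a smaller cut, raise the baseline or return to adult restriction. I won't patch it with peptone, which can itself shorten worm life.

Only then will I set dates. I will confirm adulthood in every flask before the first survival count and retest whenever the food batch changes.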